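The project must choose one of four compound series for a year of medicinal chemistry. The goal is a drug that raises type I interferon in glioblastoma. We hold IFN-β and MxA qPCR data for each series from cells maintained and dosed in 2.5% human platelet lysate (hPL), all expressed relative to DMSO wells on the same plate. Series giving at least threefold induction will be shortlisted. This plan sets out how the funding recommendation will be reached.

No series will be dropped on the existing ratios. Even 2.5% hPL can activate interferon signalling, and every DMSO well contained it. A compound adding signal S to baseline B gives a fold change of 1 + S/B. For illustration, quadrupling B turns a fivefold response into a twofold one, below our cutoff. Primed cells might instead exaggerate some responses. These screening effects are inferred from one cell line, so no correction factor exists.

We will grow cells for two or three passages in 10% fetal bovine serum (FBS) without heparin, alongside an hPL culture. If our hPL medium contains heparin, we will add an FBS plus heparin arm. Unstimulated phospho-STAT1, IFN-β and MxA will be measured in three independent cultures at matched density and time, with every 2^(−ΔΔCt) calculated against FBS vehicle.

When the FBS baseline is low across passages and interferon and transfected poly(I:C) both give clear responses, we will bank the cells and retest all four series in one FBS lot. Those results will determine the shortlist.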